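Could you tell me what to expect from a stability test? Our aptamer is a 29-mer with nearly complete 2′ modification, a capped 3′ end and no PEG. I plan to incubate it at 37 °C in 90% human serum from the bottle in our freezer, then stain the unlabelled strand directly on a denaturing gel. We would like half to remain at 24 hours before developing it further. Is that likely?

Many people would worry about a label falling off and mimicking decay, but direct staining removes that problem. What limits my prediction is that you are measuring against whichever batch happens to be at hand. Materials sold under one name can differ in unreported ways, and the answer then follows the batch. Botanists see this when citrate in a premixed medium creates a zinc difference between seedlings that look alike on homemade medium.

Your unknown is the bottle's nuclease activity. If it is high, you could see an empty lane and abandon a good aptamer. If it is low, a mediocre one could look excellent.

Either outcome is possible, because half-lives differ more than tenfold between human sera. Even the unPEGylated oligonucleotide of the approved drug pegaptanib can survive a day in one and halve in under half an hour in another. Order it, and run both molecules in three or more independent sera without heat inactivation. Sample at 0, 5, 15 and 30 minutes, then at intervals to 24 hours. Continue if yours keeps pace in the harshest serum and meets your needs in the others.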